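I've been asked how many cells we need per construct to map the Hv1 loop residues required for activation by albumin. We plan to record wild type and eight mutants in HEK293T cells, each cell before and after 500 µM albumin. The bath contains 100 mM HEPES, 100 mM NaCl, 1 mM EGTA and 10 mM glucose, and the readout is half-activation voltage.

Uneven expression is the usual worry, but each cell supplies its own reference. What bothers me more is that every reference is already treated with something. If that treatment moves the system where the test would take it, the difference vanishes, however many replicates I collect.

Malaria knockdowns can go this way. Parasites kept on a drug to maintain a transport protein may already transport poorly, possibly through incomplete expression, so withdrawing the drug makes the protein seem dispensable.

My shared treatment is EGTA. In HEK293T cells it shifts activation by about −40 mV by itself, and albumin adds nothing, probably because gating is saturated. Even wild type would look unresponsive, leaving nothing to map.

I'll therefore drop EGTA from the main bath and pilot wild type in plain bath, albumin, EGTA and both, all at pH 7.5. Cell numbers will come from the scatter of the chelator-free shifts. I'll also reserve sessions for the weakly zinc-binding H140A mutant and for FRET, to separate metal removal from direct contact.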